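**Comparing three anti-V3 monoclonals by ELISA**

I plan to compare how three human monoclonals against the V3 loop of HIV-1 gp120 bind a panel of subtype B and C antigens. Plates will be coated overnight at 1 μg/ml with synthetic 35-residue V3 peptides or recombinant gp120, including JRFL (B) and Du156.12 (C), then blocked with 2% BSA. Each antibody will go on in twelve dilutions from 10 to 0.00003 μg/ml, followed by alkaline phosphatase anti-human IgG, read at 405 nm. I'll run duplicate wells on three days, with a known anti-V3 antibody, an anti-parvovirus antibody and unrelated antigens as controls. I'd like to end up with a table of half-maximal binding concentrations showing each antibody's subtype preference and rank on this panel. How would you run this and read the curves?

Plastic does more than hold your antigen. Adsorption can distort a peptide, and both peptides and monomeric gp120 expose V3 surfaces that are often hidden on the viral trimer. That could greatly mislead a prediction of neutralisation, but you are ranking binding on this panel, so it doesn't undermine your table.

Coating also sets epitope density. At 1 μg/ml you offer roughly thirty times more moles of peptide than gp120, with different adsorption efficiencies, so bivalent binding could shift midpoints severalfold between formats. All three antibodies face the same surface for any one antigen, so their ranking holds. Judge subtype preference within each format, using several antigens per subtype.

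BSA could mask some peptide or attract sticky antibodies, but a large effect is unlikely with 35-residue peptides, and your positive and negative controls should reveal it.

I would run it as planned. Use roughly half-log dilutions, keep all three antibodies on the same plate for each antigen, and use consistently cyclised or linear peptides. Wash with Tris-buffered saline and Tween, since residual phosphate inhibits the enzyme, and read at a fixed time within the linear range. Subtract blanks, fit four-parameter curves against log concentration, and tabulate the geometric mean EC50 across days alongside the plateau. Report curves that never level off as undetermined, and non-binders as negative at 10 μg/ml. Lower EC50 means stronger apparent binding, with differences under roughly twofold treated as ties. Consistent shifts between B and C antigens will give you each antibody's subtype preference on this panel.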